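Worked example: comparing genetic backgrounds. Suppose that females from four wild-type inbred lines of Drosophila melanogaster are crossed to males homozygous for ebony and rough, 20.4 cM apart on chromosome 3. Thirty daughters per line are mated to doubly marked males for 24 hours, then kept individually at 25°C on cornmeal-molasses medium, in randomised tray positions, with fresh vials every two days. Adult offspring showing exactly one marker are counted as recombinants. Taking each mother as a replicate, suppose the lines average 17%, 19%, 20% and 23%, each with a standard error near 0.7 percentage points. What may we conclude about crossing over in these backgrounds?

Because adults are scored, any marker-related deaths occur before counting. However, each recombinant class carries one marker, while the parental classes carry both or neither, so losses largely cancel. If each marker independently reduced survival by 20%, recombinants would survive at 0.80 and parentals at an average of (1 + 0.64)/2 = 0.82. A true 20% would read as about 19.6%. That shift is tiny beside a six-point spread, and all lines share the same markers and rearing conditions.

We may conclude that genetic background affects crossing over between ebony and rough. The standard error of a difference is about 0.7 × √2, or one point, so the 17% and 23% lines lie six standard errors apart, convincing even after allowing for multiple comparisons. The 19% and 20% lines are not distinguishable. The highest line yields about 35% more recombinants than the lowest, and the overall mean, near 20%, agrees well with the map. The conclusion applies to this interval in F1 females heterozygous for each line's genome.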